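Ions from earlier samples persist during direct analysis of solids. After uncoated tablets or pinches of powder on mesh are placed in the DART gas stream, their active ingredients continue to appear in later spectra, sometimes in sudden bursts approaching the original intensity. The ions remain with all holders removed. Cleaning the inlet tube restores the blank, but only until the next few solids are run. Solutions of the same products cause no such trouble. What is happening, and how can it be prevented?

The gas stream is almost certainly blowing particles off the solids and into the inlet. They lodge there and slowly evaporate, giving bursts when a grain shifts or reaches a hotter spot. That explains why cleaning helps only briefly and why solutions, which leave very little material, behave well.

To keep analysing solids directly:

- Enclose them in filter paper, which retains particles while passing vapour, at some cost to weak signals. Fold a 7 cm qualitative disc in half twice, put the tablet or up to 20 mg of powder in the cone's tip, and clamp it shut with the tip on the gas axis. Try 30 seconds at 200 °C for powders or 300 °C for tablets, with an empty cone as the blank. Exceeding 400 °C or one minute risks scorching.
- Alternatively, touch a sealed glass capillary to the powder or tablet core, then wipe or tap off everything visible. The remaining trace is usually plenty.
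- Avoid loose powder on mesh, since the gas drives it straight towards the inlet.
- Even intact tablets can shed. If one must run bare, dust it and hold it briefly at the edge of the stream, further from the inlet, using the lowest temperature that works.
- Crush and scrape samples away from the source.

Extracts remain the surest fallback. Shake a few milligrams in methanol, centrifuge or filter, dilute to about 1 to 10 µg/mL of active, and dry 2 to 3 µL on mesh or a glass tip.

Clean the tube, source cap and nearby surfaces once more, then run ten solids the new way, monitoring the earlier ions for a minute between each. Spikes mean particles are still getting in, whereas a smooth decay suggests vapour overload and calls for less sample. If cleaning the tube ever stops restoring the blank, clean the interface and the orifice behind it.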